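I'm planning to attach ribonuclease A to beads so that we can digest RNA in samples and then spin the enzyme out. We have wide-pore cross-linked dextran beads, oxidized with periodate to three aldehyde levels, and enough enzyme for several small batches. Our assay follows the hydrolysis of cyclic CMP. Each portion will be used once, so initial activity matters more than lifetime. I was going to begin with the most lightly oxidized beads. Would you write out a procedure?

The detail that settles this is the dextran. It is a strongly hydrated polysaccharide with little affinity for protein, so the space between attachment points should be harmless to your enzyme.

With lignin, and possibly other hydrophobic supports, cutting back the reactive groups can cost most of the activity, probably by leaving more backbone in contact with the protein. Such supports call for heavy functionalization or a hydrophilic layer, plus an adsorption control with the reactive groups destroyed. Dextran presents no such surface. Start with light oxidation, as you intended, to limit distortion from multiple bonds.

1. Swell the beads and wash them thoroughly in 0.1 M phosphate at pH 7.5. Put the enzyme in the same buffer. Avoid Tris and glycine, which compete for aldehydes.

2. Measure the protein concentration and activity of the starting solution. Keep an aliquot without beads under the coupling conditions to follow any loss in solution.

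3. Mix the enzyme with the beads at a modest loading. Add sodium cyanoborohydride to 50 mM in a fume hood, keeping it and its waste away from acid, and rotate gently overnight in the cold.

4. Save the supernatant. Cap the remaining aldehydes with ethanolamine at pH 7.5 and fresh reductant.

5. Wash with 1 M sodium chloride and then assay buffer. Subtract the protein in the supernatant and washes from the amount offered to find how much is bound.

6. Assay a weighed portion with stirring, removing the beads before reading absorbance. Report units per gram, along with recovery, which is bound specific activity divided by free specific activity.

7. Incubate some beads in sample buffer, spin them out, and check that the liquid leaves RNA intact.

Move to the middle oxidation level only if too little enzyme couples or some leaks off. Otherwise, prepare your stock with the lightest.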